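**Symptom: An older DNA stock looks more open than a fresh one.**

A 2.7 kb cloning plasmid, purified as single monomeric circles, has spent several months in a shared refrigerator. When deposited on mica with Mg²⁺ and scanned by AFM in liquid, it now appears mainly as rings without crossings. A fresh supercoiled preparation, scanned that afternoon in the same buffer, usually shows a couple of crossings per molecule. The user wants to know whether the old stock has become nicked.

A hasty report would count every open ring as nicked and overstate the damage. Small supercoiled plasmids lose most of their crossings on mica with Mg²⁺, so some intact molecules also lie open. The shift between the two stocks is what matters, and here it supports the usual diagnosis of nicking.

That diagnosis can run backwards in small right-handed catenanes. Their interlinking induces positive writhe, which can fold a nicked ring into a bunched loop, while negative supercoiling resists the fold. This stock consists of single circles, so there is no partner ring to induce such writhe. Expect nicked molecules to be the most open, and proceed normally.

1. Treat some of the fresh preparation with a nicking enzyme to make a relaxed reference. Keep an untreated portion as the supercoiled reference.
2. Deposit both references and the old stock with the same buffer and incubation time. Dilute them enough that neighboring molecules rarely overlap.
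3. Scan several fields at 0.5–1 nm per pixel. Record every shape, including unclassifiable ones, before excluding anything.
4. Confirm that traceable circles are within about 7% of the expected contour length, which is roughly 920 nm. Tally linear molecules separately.
5. Compare the distributions of self-crossings. An old stock that resembles the nicked reference has largely relaxed, while an intermediate distribution suggests a mixture.
6. If the references overlap too much, repeat all three depositions with Ni²⁺, which retains more writhe.
7. Run the samples on an agarose gel to estimate the damaged fraction from the slower, open-circular band.

If that band dominates and the application needs supercoiled DNA, replace the stock and freeze the new preparation in aliquots.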